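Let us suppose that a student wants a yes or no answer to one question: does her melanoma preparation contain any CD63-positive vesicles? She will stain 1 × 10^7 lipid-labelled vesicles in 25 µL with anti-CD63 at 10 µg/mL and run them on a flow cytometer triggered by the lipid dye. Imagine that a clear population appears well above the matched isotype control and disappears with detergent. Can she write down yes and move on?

A hasty verdict of "inconclusive, stain it again" would confuse how many vesicles are positive with whether any are.

You can see why someone might say it. With certain melanoma vesicles and at least one CD63 antibody, these very conditions give a positive percentage about four times lower than staining in 100 µL at the same concentration. Doubling the antibody in the small volume makes no significant difference, so even a titration plateau offers no protection. If she wanted to report a percentage, I would send her to 100 µL.

But think about the direction of that error. It leaves positive vesicles uncounted. Her question is only whether some exist, and finding more of them could never turn her yes into a no.

What could overturn it is a false positive, so she should follow the ordinary steps. First, she runs buffer alone and antibody without vesicles, to see what the instrument and reagent contribute. Second, she stains her sample and an equal aliquot with the matched isotype, both for 45 minutes at room temperature, and washes and dilutes them identically. Third, she sets the gate on the isotype and looks for lipid-labelled events clearly beyond it. That guards against nonspecific binding. Fourth, she adds detergent to part of the stained sample and reads it again. Membrane vesicles dissolve, whereas protein aggregates generally persist.

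In our example, the population stands well clear of the isotype and vanishes with detergent. Had she seen nothing, a larger staining volume would be worth trying before she declared CD63 absent. With a clear positive, repeating the stain would spend sample and antibody to reach the same answer.

So she keeps her 25 µL result, records that CD63-positive vesicles are present, and goes on to her next experiment.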